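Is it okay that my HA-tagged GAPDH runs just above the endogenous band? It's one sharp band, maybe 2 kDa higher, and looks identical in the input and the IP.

Yes, that's just what you'd expect. A single HA tag adds about 1.1 kDa, and a linker or the tag's effect on migration easily accounts for the rest. One sharp band at the same position in the input and IP suggests the protein is staying intact, so carry on.

If you probe the IP with anti-GAPDH, you may also see the endogenous band underneath. That's normal too, because GAPDH forms tetramers and the tagged subunits can bring untagged ones down with them.

For a loading control, use total protein stain or tubulin, since the two GAPDH bands can merge on longer exposures.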